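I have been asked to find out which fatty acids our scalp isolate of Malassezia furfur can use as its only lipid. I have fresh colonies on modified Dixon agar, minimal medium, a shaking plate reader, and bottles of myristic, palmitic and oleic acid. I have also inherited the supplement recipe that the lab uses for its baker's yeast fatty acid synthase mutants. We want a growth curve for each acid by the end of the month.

My first decision is the detergent. The inherited recipe uses Brij-58, which works for Saccharomyces but supports no growth of lipid-starved M. furfur, even with 1 mM oleic or palmitic acid. I would end up calling usable acids unusable, and using less Brij would not help. I will use 1% Tergitol NP-40, which allows efficient growth on both and none by itself. I must check the label, since Nonidet P-40 is a different product.

I also need to exhaust leftover lipid, which may explain the weak growth in older Brij protocols. I will suspend colonies in water without Tween, then shake about 5 million cells per ml for three days at 33°C in minimal medium with no lipid or detergent. Roughly three quarters should survive. Our Saccharomyces mutants cannot go through this alongside them, because nearly all could die within hours.

Meanwhile, I will warm each acid into 10% Tergitol at 10 mM and filter it, rewarming the saturated stocks before use. Each well gets 120 µl of minimal medium, 15 µl of stock and 15 µl of starved cells. The plate will shake at 33°C, with OD600 read hourly for 72 hours. Palmitic acid can aggregate and look like growth, so I will subtract a cell-free blank for each supplement and check wells under the microscope.

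What would make me trust the curves? Cells with Tergitol alone should stay clear, palmitic and oleic acids should perform similarly, and 2 g/l ox bile with Tergitol should beat both. Starved cells put back in Dixon medium should restart in about a day. If they do and palmitic acid fails, I will question the carrier first.

I expect little growth on myristic acid, but that would tell me only about its free form. The carrier evidence rests on one strain per species, so I will begin by trying our isolate in both detergents, with and without palmitic acid.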